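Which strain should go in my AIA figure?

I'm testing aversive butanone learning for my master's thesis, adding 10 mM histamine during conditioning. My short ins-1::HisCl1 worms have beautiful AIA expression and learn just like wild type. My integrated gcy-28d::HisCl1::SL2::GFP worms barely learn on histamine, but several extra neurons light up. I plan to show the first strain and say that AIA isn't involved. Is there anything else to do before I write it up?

Best answer: Hold on to the messy strain, because it gives you a defect you can try to reverse. Your clean strain could learn normally even if AIA contributes, since other neurons may take over or the promoter may supply too little channel.

First score which cells are green across your gcy-28d animals, as this promoter varies considerably between transgenes. Then add sense and antisense HisCl1 plasmids at matching concentrations, both under the long ins-1 promoter. This should make AIA insensitive to histamine while the other cells still shut down.

Run the parent and knockdown strains together, without food, for 90 minutes with or without 1 mM butanone and with or without histamine. Wash three times and test on drug-free agar. Both must learn without histamine and stay attracted after histamine alone. If only the knockdown learns well on histamine, write that a circuit including AIA supports learning, and show all three strains.

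RNAi can travel, so aim the same promoter at GFP and see which cells go dark. Faint ASI expression is hard to judge, so mention that caveat.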